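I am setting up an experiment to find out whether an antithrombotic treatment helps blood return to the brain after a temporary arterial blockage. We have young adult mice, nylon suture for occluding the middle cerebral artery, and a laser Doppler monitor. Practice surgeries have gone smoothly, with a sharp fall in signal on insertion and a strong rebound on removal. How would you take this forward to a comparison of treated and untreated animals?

That strong rebound needs attention first. Bare nylon acts mostly as a removable plug, and flow can return to more than four-fifths of baseline unaided. Even a good drug could then look inactive. Coat the filament with collagen, which activates platelets and is intended to produce thrombosis that persists after removal. Expect recovery nearer a third of baseline.

1. For mice of 20–25 g, cut 6-0 nylon into pieces about 20 mm long and heat-blunt the tips. Mark and disinfect them now, because heat and solvents may harm the coating.
2. Dip the insertion ends repeatedly in 1 mg/ml fibrillar collagen of the kind sold for aggregometry, then air-dry. Gelatin and soluble culture collagen may not work equivalently.
3. Aim for about 5 µg per filament. Neither dip count nor coated length is established, so use a microbalance and divide the batch's dry mass gain by the number of pieces. Twenty should gain about 100 µg. Keep the calibrated procedure fixed.
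4. Remeasure the tips, store them dry, and avoid heparin.
5. Pilot coated and bare filaments of equal diameter in vehicle-treated mice. Calculate flow as 100 × signal / preocclusion baseline, require a value below 20%, withdraw at 60 minutes, and record for 60 more.
6. Look for a sustained deficit with coating. Check collagen activity and load if recovery is nearly complete, and try less collagen if mortality is excessive.
7. Size the drug experiment from the pilot variance. Exclude perforations and failed occlusions, but never poor reflow alone. Check any benefit against swelling-corrected infarct volume and neurological scores at 48 hours.

The pilot matters because the evidence is preliminary. The deficit appears treatable, but cerebral thrombi have not been shown directly, and the response to conventional antiplatelet drugs is not established.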